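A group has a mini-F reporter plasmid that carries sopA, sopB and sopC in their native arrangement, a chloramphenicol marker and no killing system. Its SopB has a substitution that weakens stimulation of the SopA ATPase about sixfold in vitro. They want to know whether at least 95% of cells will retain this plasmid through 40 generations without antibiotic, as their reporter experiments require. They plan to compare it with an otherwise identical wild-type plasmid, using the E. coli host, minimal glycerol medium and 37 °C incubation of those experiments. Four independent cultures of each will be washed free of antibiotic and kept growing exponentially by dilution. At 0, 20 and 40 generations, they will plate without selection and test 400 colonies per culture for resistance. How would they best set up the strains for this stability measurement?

Retaining a plasmid in 95% of cells after 40 generations allows a loss of only about 0.13% per generation. A mini-F, with few copies per cell, needs working partition to achieve that. A sixfold reduction in ATPase stimulation in vitro cannot be converted into a loss rate, so the mutant could plausibly pass or fail, and the measurement is worth making.

The substitution might also affect more than partition itself. SopA represses the sop promoter with help from SopB, so altered interaction could change the amounts of both proteins. Supplying them from a separate, controlled promoter would help to isolate a mechanism. Here, though, the question is whether this particular reporter stays in this particular host, and any regulatory effect is part of the answer. The same applies to faster growth of plasmid-free cells, which would inflate an estimate of missegregation but would occur equally in the reporter experiments.

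Little else threatens the count. Without a killing system, cells that lose the plasmid survive to be scored. Washing removes the chloramphenicol, and the initial sample reveals any plasmid-free cells already present. Some loss may continue as colonies grow, but a colony founded by a plasmid-bearing cell should still contain enough resistant descendants to score positive. Near 95% retention, 400 colonies give a standard error of about one percentage point, and four cultures halve that if they agree. Only a result close to the threshold would remain uncertain.

The two plasmids share replication and partition systems and would destabilize each other in one cell, but the planned separate cultures avoid this. No further strain engineering is justified, and the simplest arrangement can be trusted to answer the question. The group should introduce each intact plasmid separately into the reporter host, keeping sopABC in its native arrangement, start four cultures of each from separate colonies under chloramphenicol in the glycerol medium, and then wash and proceed as described.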